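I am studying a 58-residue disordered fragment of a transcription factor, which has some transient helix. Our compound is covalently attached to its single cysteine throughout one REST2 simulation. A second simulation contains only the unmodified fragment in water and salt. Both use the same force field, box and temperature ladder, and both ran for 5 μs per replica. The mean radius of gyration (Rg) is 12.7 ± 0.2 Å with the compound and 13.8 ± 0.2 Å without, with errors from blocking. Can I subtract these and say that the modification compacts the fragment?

Yes, subtract them. A difference like this becomes suspect when a reversible ligand's trajectory is split into bound and unbound frames, and the unbound ones stand in for the free protein. Those leftover frames can be too expanded, creating apparent compaction. Your compound never detaches, and your reference comes from its own matched simulation, so no such sorting has occurred.

Proceed with the ordinary comparison.

1. Confirm that both averages come from the unscaled replica, with equilibration discarded. Use every remaining frame, since you need no contact cutoff.

2. Check that each error estimate levels off as the blocks get longer. Neighboring frames are correlated, so short blocks understate the uncertainty.

3. Calculate ΔRg = 12.7 − 13.8 = −1.1 Å. Its error is √(0.2² + 0.2²), or about 0.3 Å. The decrease is about 8% and nearly four times its error, which supports compaction.

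4. To learn whether the smaller conformations are also more helical, calculate Sα = Σ(1 − x⁸)/(1 − x¹²) for each frame. The sum runs over six-residue windows, and x is the window's RMSD from an ideal helix divided by 0.8 Å.

5. Plot F = −RT ln P(Rg, Sα) for each simulation, using identical bins and axes.

6. Define a compact helical state, with the Sα threshold just above the unmodified fragment's main minimum and the Rg threshold around the compact basin. Compare its population between the runs, with blocking errors, and move both thresholds to see whether the conclusion holds.

You can report that the modification reduces mean Rg by 1.1 ± 0.3 Å in these simulations. Describe this as a prediction of your force field until it has been tested experimentally. Your existing pair of runs already supplies the reference that this claim needs.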